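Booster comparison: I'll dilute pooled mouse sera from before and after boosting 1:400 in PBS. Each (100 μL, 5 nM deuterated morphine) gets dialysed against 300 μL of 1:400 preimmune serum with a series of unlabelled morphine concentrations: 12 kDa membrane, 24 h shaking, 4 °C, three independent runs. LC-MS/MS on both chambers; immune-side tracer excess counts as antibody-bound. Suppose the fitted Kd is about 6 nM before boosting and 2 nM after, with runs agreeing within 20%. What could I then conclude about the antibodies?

Let's ask what a single Kd assumes: one class of independent sites, as in a purified monoclonal antibody. Morphine is monovalent, so avidity isn't a concern, and weak binding to other serum proteins is negligible at 1:400 and matched across the membrane. But our pools contain many antibodies, and a tracer averaging 1.25 nM across both chambers preferentially reports the tighter ones. We therefore get a weighted, apparent Kd, with weak antibodies nearly invisible.

Could boosting simply have made more of the same antibodies? Extra sites deplete free morphine and require more competitor for displacement. Left uncorrected, that tends to make the boosted serum look weaker, opposite to our result. Since we measure both chambers, we can fit against free morphine with a separate capacity for each pool and check for shallow curves.

We can conclude that the detectable antibodies in the boosted pool bind morphine about threefold more tightly on average, well beyond the 20% run variation. That is consistent with affinity maturation, but we can't distinguish newly improved antibodies from expansion of existing tight binders. Nor does it show that every antibody or mouse improved, since one strong responder can dominate a pool.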